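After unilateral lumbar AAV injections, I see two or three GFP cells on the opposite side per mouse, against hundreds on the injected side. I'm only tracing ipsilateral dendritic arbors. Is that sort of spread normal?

Yes, that's normal. Two or three contralateral cells against hundreds on the injected side is a well-confined injection, and it won't affect ipsilateral dendritic tracing. Most likely a little virus crossed the midline, or those neurons took it up through axons or dendrites that reach the injection site.

Note the counts in your records, keep tracing each arbor from a clearly identified ipsilateral soma, and carry on with the same injection protocol.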